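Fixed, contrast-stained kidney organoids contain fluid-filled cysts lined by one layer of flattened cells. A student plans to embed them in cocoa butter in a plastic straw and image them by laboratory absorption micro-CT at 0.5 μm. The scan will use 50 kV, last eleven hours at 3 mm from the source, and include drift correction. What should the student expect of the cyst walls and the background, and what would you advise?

The arrangement holds an easily deformed object close to a heat source for the whole of a slow measurement. Reconstruction assumes that every view shows the same shape. If continued warming makes parts move relative to each other, fine detail is smeared, and correcting overall drift cannot recover it.

Single-cell layers in embryonic hearts can suffer in this way, probably from radiant heat. Cyst walls are similarly thin, so it is reasonable to suspect, though not certain, that they will look faint, interrupted or caved in. Intact cysts might then be classed as ruptured.

The background is a separate matter of experience. Cocoa butter is crystalline, yet appears smooth at this resolution, probably because its attenuation varies little. The student can keep it and try simple intensity segmentation.

To protect the walls, the student should surround the straw with a few snug layers of reflective Mylar, which blocks little of the beam. It should be fixed outside the field of view and clear the source throughout rotation. Since the benefit for organoids is unknown, a spare should be equilibrated and scanned with the film, and only afterwards without it, as damage may be permanent. Crisper, more continuous walls in the first scan would support wrapping the rest.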